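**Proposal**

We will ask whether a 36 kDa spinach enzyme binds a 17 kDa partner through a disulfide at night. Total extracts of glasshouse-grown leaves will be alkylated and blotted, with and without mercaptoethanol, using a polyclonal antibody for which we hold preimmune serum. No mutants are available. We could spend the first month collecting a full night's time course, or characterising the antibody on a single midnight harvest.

**Review**

The evidence for binding would be one band at a calculated mass. A gel cannot distinguish things that migrate alike, and readers usually see only the one they predicted. Microbiologists undercount plasmids this way when a circle, once cut open, settles on the band of a similarly sized linear plasmid.

Your complex would be 53 kDa, directly over the Rubisco large subunit (RbcL). A month of sampling could end up charting background as nocturnal binding.

I favour characterising the antibody, specifically on unreduced extract. Omitting reductant can raise nonspecific signal at RbcL in Arabidopsis. Support is limited and there is no established explanation, so spinach needs checking, but RbcL should be the first candidate for a band there that mercaptoethanol removes.

Overlay the signal on a total-protein stain. Probe matching unreduced strips with preimmune serum, an unrelated antibody and secondary alone, and compare extract depleted of Rubisco. Background should fade with depletion, whereas a real complex should remain unless it is removed too. Begin the time course only when you have evidence that the band contains your enzyme.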